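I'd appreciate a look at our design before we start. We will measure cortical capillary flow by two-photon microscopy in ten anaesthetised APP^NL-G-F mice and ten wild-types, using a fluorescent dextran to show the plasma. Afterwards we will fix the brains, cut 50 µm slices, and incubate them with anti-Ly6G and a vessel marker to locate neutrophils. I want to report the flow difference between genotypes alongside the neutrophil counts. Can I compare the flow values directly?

Yes, you can. Anti-Ly6G becomes a worry when it is circulating while flow is being recorded. An intravenous labelling dose of 0.1 mg/kg increases brain perfusion in anaesthetised APP^NL-G-F mice, with none of that increase detected in wild-types, and so can disguise part of the genotype difference. Experience of this differs among labs, which is why anyone injecting it should compare the flow change after antibody with that after vehicle in their own model mice.

Your antibody first touches the tissue after fixation. The living mice never encounter it, and staining a slice cannot change a recording already made. You need no vehicle arm or additional cohort on its account.

Keep anaesthesia and imaging conditions consistent across genotypes, and average the capillary measurements within each mouse so that the animal is your unit of analysis. Stain slices from both groups together, and count neutrophils blind to genotype. Then compare the two sets of ten flow values as planned, and report the difference as the model's flow deficit.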